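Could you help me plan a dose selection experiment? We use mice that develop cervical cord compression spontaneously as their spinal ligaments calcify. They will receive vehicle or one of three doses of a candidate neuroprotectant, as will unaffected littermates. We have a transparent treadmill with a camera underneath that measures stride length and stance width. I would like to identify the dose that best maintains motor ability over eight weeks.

The natural first move is to choose the dose giving the longest, narrowest steps. However, a dose could maintain motor ability while raising pain sensitivity. Paws still bear weight on a treadmill, so protective stepping could make you discard that dose.

Before dosing and every second week, add sensory testing to the filming, littermates included. Let the mice settle for an hour, count withdrawals to ten touches per paw with a 0.4 g von Frey filament, and average three tail flick latencies. Keep belt sessions brief and equal.

At week eight, film swimming in 25–30°C water, where the feet carry little load. Divide distance by time for continuous stretches clear of the walls. Save all rotarod work for this final stage, as a precaution against exercise altering the disease. After five training days, average three accelerating trials.

Compare doses on swimming and rotarod against equally dosed littermates, and weigh hypersensitivity as a separate adverse effect. If good performers are sensitive and step badly, suspect guarding. That interpretation is not firmly established, so refilm them under non-sedating analgesia.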